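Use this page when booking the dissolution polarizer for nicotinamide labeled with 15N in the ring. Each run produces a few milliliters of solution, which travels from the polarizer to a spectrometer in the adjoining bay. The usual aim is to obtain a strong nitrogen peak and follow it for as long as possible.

1. Make the solvent from ordinary water and NaOH so that the dissolved sample travels at pH 12–13. At neutral pH, low fields destroy its polarization within seconds.
2. Do not settle for mild alkalinity, because lifetime continues rising far beyond the pKa of 3.35.
3. Skip protective additives and transfer magnets, which are unnecessary at this pH.
4. Avoid D2O, since it fails to preserve neutral samples and can worsen both T1 and polarization in alkaline ones.
5. Measure signal survival at several pH values yourself, as the evidence is slim and inconsistent across laboratories.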